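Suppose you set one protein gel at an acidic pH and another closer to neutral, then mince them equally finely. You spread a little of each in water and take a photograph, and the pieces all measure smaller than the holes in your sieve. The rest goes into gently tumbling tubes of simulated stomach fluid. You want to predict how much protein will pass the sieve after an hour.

Predicting complete passage for both could badly overestimate one of them. Sticky mince, such as pH 3 whey gel, can form clumps that survive tumbling and stay behind, while equally fine pH 5 mince passes. Your photograph missed them. So pour a spare digest gently into a dish and photograph it undiluted. Measure each clump whole, using d = 2√(area/π), and report the share of area in objects exceeding the aperture. Only then disperse it and photograph again. Smaller sizes suggest clumping. This pairing is untested, so pilot it alongside a nonsticky gel.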